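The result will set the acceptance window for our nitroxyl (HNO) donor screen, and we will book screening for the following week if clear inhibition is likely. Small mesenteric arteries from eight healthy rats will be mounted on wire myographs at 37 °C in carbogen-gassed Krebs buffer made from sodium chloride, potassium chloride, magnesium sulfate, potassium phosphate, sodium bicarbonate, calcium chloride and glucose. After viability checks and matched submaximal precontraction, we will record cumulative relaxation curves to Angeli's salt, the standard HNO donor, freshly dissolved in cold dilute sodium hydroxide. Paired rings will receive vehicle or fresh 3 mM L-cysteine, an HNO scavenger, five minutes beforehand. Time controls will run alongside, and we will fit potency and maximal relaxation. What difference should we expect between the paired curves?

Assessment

Cysteine traps HNO rapidly, so the textbook expectation is a rightward shift in the Angeli's salt curve. At 3 mM it greatly exceeds the donor. But is HNO removal the only thing that changes in the cysteine bath?

Could the alkaline stock or fading tone separate the curves? Both rings receive the same small hydroxide additions into bicarbonate buffer, and time controls track drift, so I can dismiss those. What about the nitrite that Angeli's salt also releases? It is a weak dilator in oxygenated buffer at this pH, so it should matter only at the highest doses, leaving the midpoint largely alone.

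Does the buffer itself react with cysteine? The recipe contains no EDTA or other chelator, and ordinary salts carry traces of copper and iron. These catalyse thiol oxidation, which warmth and 95% oxygen encourage. Five minutes is unlikely to exhaust fresh cysteine, but oxidation continues throughout the curve and generates hydrogen peroxide. Oxidising just 1% of the cysteine could yield up to 15 micromolar peroxide, approaching levels that relax small mesenteric arteries, and only the treated rings would face it.

Can those metals also change the donor's effect? Copper can oxidise HNO to nitric oxide, a potent dilator whose action cysteine can prolong through nitrosothiols. Millimolar cysteine should still capture most of the HNO, so I would not assume that inhibition disappears. However, both side reactions favour relaxation that cysteine fails to block, and their size depends on unmeasured contamination. Eight rats would not average away a bias carried by the buffer, and an acceptance window would inherit it.

My forecast is a rightward shift with much of the maximum preserved, but in this buffer there is a real risk that it will be small, erratic or absent. I would be fairly confident of clear inhibition only with the metals controlled. Add about 25 micromolar EDTA to every bath, and confirm the shift in the first paired rings before booking the screen.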